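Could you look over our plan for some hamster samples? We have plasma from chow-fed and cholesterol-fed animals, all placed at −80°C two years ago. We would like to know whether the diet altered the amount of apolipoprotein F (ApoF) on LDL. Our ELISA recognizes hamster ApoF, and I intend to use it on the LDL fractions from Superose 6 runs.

Extend the ELISA past albumin. In human plasma, lengthy storage at −80°C moves most LDL-bound ApoF into a new peak around 96 kDa, so your plan could miss it. Integrate each peak as concentration times fraction volume, then calculate (LDL peak + 96 kDa peak) / plasma volume loaded. Exclude the HDL-associated pool, which in humans runs at 470 kDa and appears stable.

The human evidence is slim and may not transfer. Before reporting this reconstruction, confirm that the small peak occurs in your stored plasma and is absent from fresh hamster plasma on both diets.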